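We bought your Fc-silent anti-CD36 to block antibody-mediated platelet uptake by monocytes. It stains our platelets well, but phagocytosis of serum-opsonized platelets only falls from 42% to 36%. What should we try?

First check that your serum is opsonizing through CD36. The blocker works by competing with anti-CD36 antibodies, so it can stain beautifully while leaving uptake driven by anti-HLA or anti-GPIIb/IIIa untouched. Unless the serum is known to contain only anti-CD36, that is my best bet. Test it on CD36-negative platelets, or request a MAIPA and HLA antibody screen. If it is mixed, adsorb it with CD36-negative platelets carrying the relevant antigens, or use HLA-compatible target platelets.

Next, much of that 42% could be platelets stuck to monocytes or taken up independently of antibody. Run nonimmune serum alongside, and separately block monocyte Fc receptors with IVIG or antibodies to CD64 and CD32. If both controls sit near 35%, you are already blocking most of the specific uptake and need to lower the background. Prepare fresh platelets with about 1 µM PGE1, wash with EDTA after the uptake step, and use pHrodo labeling or a surface CD61 counterstain to distinguish internalized platelets. A 4°C control helps set the gate.

The third possibility is incomplete competition, since bright staining doesn't require saturation. Preincubate platelets with 1, 3, 10, 30 and 100 µg/mL blocker for 30 minutes before adding serum, and leave it in during opsonization. Use the most dilute serum that still gives clear uptake, with an Fc-silent isotype control at matching concentrations.

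You can run those controls and the titration in one afternoon. Save some platelets from each condition to measure bound patient IgG, using a detection reagent that doesn't recognize the blocker. If the blocker has a human Fc, directly labeled patient IgG gets around that. Falling IgG binding with unchanged uptake suggests background or enough residual antibody to opsonize.

If binding stays high at saturation with a confirmed CD36-specific serum, its antibodies probably recognize epitopes this clone doesn't cover. Try other sera, or add a second Fc-silent clone against a different epitope.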